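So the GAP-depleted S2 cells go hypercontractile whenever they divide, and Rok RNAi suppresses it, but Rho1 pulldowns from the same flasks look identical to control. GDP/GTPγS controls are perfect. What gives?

Most likely the extra active Rho1 is confined to cells in or approaching division, and the pulldown averages it away. Only a few percent of an asynchronous S2 culture is in mitosis. If 4% of cells doubled their Rho1-GTP, the lysate would rise by roughly 4%, well within blot noise. Your GDP/GTPγS controls show that the beads discriminate between extremes, but say little about a change that small.

The GAP may also control where Rho1 is active more than how much is active. Without it, Rho1-GTP could spread beyond the equator or persist longer, with little change in the total. Less likely, the GAP acts on another GTPase, such as Rac. Rok RNAi could still suppress that, since lowering myosin activity can relieve hypercontractility whatever its origin.

I'd switch to imaging. Express a Rho1-GTP reporter, such as a fluorescently tagged anillin Rho-binding domain, at low levels with a tubulin marker. Film control and depleted cells every few minutes from late G2, in case Rho1 activity rises before mitosis, then every 30 to 60 seconds from metaphase, aiming for 15 to 20 divisions per condition in each of three experiments. Align them to anaphase onset and measure cortex-to-cytoplasm intensity, zone width and duration. Avoid concanavalin A for these movies, because strong adhesion interferes with furrowing.

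A brighter cortex only around division supports dilution, while a broader or longer-lived zone points to failed confinement. If the reporter is too dim, use Sqh-GFP or phospho-myosin staining, although these only report downstream output. If myosin is excessive but Rho1 looks normal, test Rac and Cdc42 by co-depletion.

For independent support, try partial Pebble depletion, since suppression would tie the phenotype to the cytokinetic Rho1 GEF. Keep it mild, as strong depletion blocks furrowing by itself. Also confirm the phenotype with a second, nonoverlapping GAP dsRNA if you haven't already.

I wouldn't invest in more pulldowns from asynchronous flasks alone. If the movies show a rise before mitosis, compare G2-enriched control and depleted cells alongside asynchronous ones, checking for matched DNA profiles and low phospho-histone H3. Otherwise, stay with imaging. S2 cells synchronize poorly, and a colchicine arrest stops them before anaphase, which may be exactly when your GAP matters.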